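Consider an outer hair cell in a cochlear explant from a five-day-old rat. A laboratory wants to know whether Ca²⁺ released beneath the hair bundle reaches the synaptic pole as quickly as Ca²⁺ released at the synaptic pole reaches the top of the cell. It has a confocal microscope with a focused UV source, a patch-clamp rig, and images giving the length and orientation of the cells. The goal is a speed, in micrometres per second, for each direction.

The usual approach is to deliver caged Ca²⁺ and indicator through a whole-cell pipette, but this alters the speed being measured. The cage, NP-EGTA, is a chelator. The pipette washes out native buffers and continually supplies unphotolyzed cage, probably forming a sink that weakens approaching signals. Spread can become roughly three times slower, and a nearly symmetric cell can appear twice as fast in one direction. Known concentrations do not compensate for such an error.

**Load both compounds as membrane-permeant AM esters, and leave the cell unpatched.**

1. Make 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO.
2. Immediately before use, dilute each to 20 µM in DMEM with 250 µM sulfinpyrazone to limit dye extrusion.
3. Incubate the explant for 40 minutes at 37°C. Rinse three times in L-15 and image at once at room temperature, confocally if neighboring cells add background.
4. Record a baseline, then flash one pole with a UV spot about 5 µm wide. Begin near 5 ms and lengthen only until the opposite pole responds measurably. Collect both apical and basal flashes.
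5. Calculate (F − F₀)/F₀ for every pixel, where F₀ is its preflash mean, and plot this against axial position and time. Estimate speed as the slope of distance against half-rise time.

Because internal concentrations are unknown, compare directions within one loading batch and at similar response amplitudes. Weaken the flash if larger responses have longer plateaus, which suggests indicator saturation. Passive diffusion should keep the spatial peak at the flash site, while a delayed peak elsewhere suggests release from stores.

The evidence comes from few cells, and the sink is inferred. Esters also add some buffering, and a small real asymmetry remains possible. Accept a directional difference seen under patch only after confirming it in intact cells.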